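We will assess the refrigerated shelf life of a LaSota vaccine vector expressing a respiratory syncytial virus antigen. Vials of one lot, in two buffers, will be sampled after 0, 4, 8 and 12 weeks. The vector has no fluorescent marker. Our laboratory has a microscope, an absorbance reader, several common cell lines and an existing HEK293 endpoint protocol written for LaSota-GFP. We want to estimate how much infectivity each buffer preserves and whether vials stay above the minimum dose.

**Assay cells.** The default will be adherent Vero in serum-free VP-SFM. The existing protocol cannot simply be transferred, because a reporter may be readable on cells where the vaccine is not. HEK293 may show only occasional rounded cells, and DF-1 may show no discernible effect. In our layout, every overlooked positive well subtracts 0.125 log10, so three would more than halve the estimate and could fail an acceptable vial.

**Qualification.** Evidence for this choice covers few constructs and confounds cells with medium. We will therefore first titrate the vaccine lot on triplicate plates across candidate cells and media, retaining the combination with clear, early damage, the highest titer and healthy mocks.

**Procedure.**

1. Dispense 15,000 cells per well in 100 µL of VP-SFM supplemented with glutamine.
2. One day later, replace the medium with 100 µL of tenfold sample dilutions containing 1 µg/mL TPCK-trypsin. Use eight wells per dilution and three plates per sample.
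3. Include mocks with matching trypsin. Use frozen vaccine as the positive control, since its aggregates may be smaller than the reporter's.
4. Incubate at 37°C and read on days 4 and 7. Record a positive when rounded cells aggregate or the monolayer breaks up in a way mocks do not.
5. After final scoring, add 100 µL of Alamar blue diluted 1:10 in PBS. Wait four hours, then subtract absorbance at 600 nm from that at 570 nm. Infected wells stay blue and read low, so place the cutoff below every mock. Re-examine discordant wells.

**Calculation.** Day 7 calls will give log10(TCID50/mL) = x + d(S − 0.5) − log10(V), with d = 1 and V = 0.1 mL. We define x as the log10 reciprocal of the last fully positive dilution and S as the summed positive fractions from that dilution onward, inclusive.

**Interpretation.** Mean log titers will be compared with week 0 and the minimum dose, allowing for a coefficient of variation near 35%. Antigen expression will require a separate, antigen-specific assay.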